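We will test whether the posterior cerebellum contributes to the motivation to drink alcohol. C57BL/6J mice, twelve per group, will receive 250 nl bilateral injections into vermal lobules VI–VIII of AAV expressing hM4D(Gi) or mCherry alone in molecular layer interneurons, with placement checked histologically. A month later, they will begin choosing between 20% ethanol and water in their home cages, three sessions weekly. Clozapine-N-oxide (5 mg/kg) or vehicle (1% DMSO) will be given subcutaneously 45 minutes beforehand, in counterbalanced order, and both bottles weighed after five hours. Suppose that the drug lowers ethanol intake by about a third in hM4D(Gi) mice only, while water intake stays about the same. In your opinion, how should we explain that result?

Let's follow the liquid. It leaves the bottle by dripping, evaporating or being swallowed. The first two should be similar across treatments, so a loss confined to hM4D(Gi) mice on drug points to less drinking. The mCherry mice also receive clozapine-N-oxide and convert some to clozapine, so their steady intake argues against the drug acting alone.

To swallow, a mouse must reach the spout and lick. Could we have made that difficult? Clumsiness sufficient to remove a third of ethanol intake should also reduce drinking from the neighbouring water bottle. Provided water intake is well above spillage, its stability makes this unlikely, and lobules VI–VIII are less central to gait than the anterior vermis.

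Once swallowed, ethanol supplies taste, calories and intoxication. A change in any of these could make a mouse stop sooner, and bottle weights cannot separate them.

We should therefore read this as a real reduction in voluntary ethanol drinking caused by inhibiting posterior vermal interneurons, which probably disinhibits Purkinje cells and changes cerebellar output. It supports a contribution to the drive to drink alcohol, with general motor incapacity an unlikely explanation. Sucrose drinking would test whether the effect extends to other rewards, and progressive-ratio responding would test motivation directly.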